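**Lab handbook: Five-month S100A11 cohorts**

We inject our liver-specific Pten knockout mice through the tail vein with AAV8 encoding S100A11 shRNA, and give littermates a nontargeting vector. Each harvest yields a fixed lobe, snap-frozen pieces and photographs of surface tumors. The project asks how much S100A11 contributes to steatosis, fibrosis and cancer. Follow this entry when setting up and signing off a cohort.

1. **Reserve seven or eight mice per group for a one-month harvest.** An early look leaves time to add controls. Keep the cohort going even if fat is unchanged, as improvement can take months.

2. **Blot those livers for S100A10 as well as S100A11.** This is the step that matters most. Continued S100A11 silencing can remove some S100A10 protein, which transcript panels and brief hepatocyte transfections can miss. Use paralog-specific antibodies so that one protein is not mistaken for the other.

3. **Run RT-qPCR on the same livers.** Normalize each measurement and divide it by the nontargeting group's average. Preserved S100A10 mRNA alongside reduced protein suggests a post-transcriptional cause, whereas loss of both raises the possibility of cross-targeting or transcriptional regulation.

4. **Repeat both assays at five months.** A nearly complete knockdown can fade to about half within a few months.

5. **Add an S100A10-only knockdown group whenever that protein falls.** Aim for the same degree of depletion. Laboratories have reached opposite conclusions about its effect on steatosis, so we must see for ourselves whether it inflates or masks the benefit in our colony.

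6. **Test attribution by rescue and with a second shRNA.** Bring S100A10 back to control levels while S100A11 stays silenced. Never just subtract the S100A10-only result, because the two losses need not act independently.

7. **Record tumor count and tumor volume separately.** Treatment can make tumors smaller without making them fewer.

8. **Attribute findings to the treatment unless S100A10 is preserved or restored.** Its loss dampens fibrosis and fosters tumors in fatty liver, so state that it may contribute to lower collagen and offset a drop in tumor incidence. Include the steatosis result from step 5. Equal counts do not show that S100A11 is irrelevant to tumor formation.

Support for the secondary loss is slim, and masking has not been proved by rescue. Check each cohort instead of presuming that either occurs.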